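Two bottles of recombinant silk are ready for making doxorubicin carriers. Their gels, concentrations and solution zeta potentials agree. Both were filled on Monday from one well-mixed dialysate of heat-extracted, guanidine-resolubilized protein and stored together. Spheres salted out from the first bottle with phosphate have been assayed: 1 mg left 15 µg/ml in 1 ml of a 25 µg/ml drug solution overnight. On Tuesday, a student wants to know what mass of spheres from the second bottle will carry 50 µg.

Begin with where the drug goes. A volume V at concentration C₀ initially contains C₀V. After the spheres are pelleted, CV remains dissolved. If other losses are negligible, sphere mass m holds the difference, so loading is q = (C₀ − C)V/m. Here q = (25 − 15) × 1/1 = 10 µg/mg.

Transferring q between bottles requires that their contents assemble alike. That can fail when purification histories differ. Acid-extracted silk that bypasses guanidine can form more negative, higher-loading spheres than heat/guanidine silk, despite matching gels and a less negative reading in solution. In that case, each stock's spheres need their own charge and loading measurements.

These bottles, however, hold the same dialysate and were stored together. There is no difference in purification to alter assembly, so the existing value applies without a comparison of routes.

The required mass is therefore 50 µg ÷ 10 µg/mg = 5 mg. The student should form spheres exactly as before and incubate 5 mg overnight in 5 ml of 25 µg/ml doxorubicin, preserving the original ratio. The routine supernatant reading will give the final drug content.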